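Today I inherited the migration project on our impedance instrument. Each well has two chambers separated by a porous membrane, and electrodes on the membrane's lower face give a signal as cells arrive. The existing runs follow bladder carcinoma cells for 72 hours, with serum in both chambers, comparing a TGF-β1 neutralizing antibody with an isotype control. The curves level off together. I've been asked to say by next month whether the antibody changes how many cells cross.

Those electrodes only sense attached cells, so they share the blind spot of a stained membrane. Anything that crosses and falls off vanishes from the trace. Three days with serum on top makes that plausible, and blocking TGF-β1 may increase it. Matching plateaus could hide different numbers in the bottom chambers, so I need to count there.

I can't add impedance units to cell numbers. I'll run ordinary inserts alongside, with matching serum, and stop separate wells on days one, two, and three. After lifting them gently, I'll count undersides, live cells pelleted from the bottom medium, and floors (70% ethanol, two soft PBS washes, about eight random fields at 100×). Each field mean gets multiplied by its surface's area over the field area.

My crossing estimate is underside plus floor plus floaters, and I'll show the parts. I don't know how much this line sheds. If it's next to nothing in both arms, detachment isn't distorting the curves. Otherwise, I'll need viability checks and a nonlethal mitomycin C block to separate arrival from growth.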